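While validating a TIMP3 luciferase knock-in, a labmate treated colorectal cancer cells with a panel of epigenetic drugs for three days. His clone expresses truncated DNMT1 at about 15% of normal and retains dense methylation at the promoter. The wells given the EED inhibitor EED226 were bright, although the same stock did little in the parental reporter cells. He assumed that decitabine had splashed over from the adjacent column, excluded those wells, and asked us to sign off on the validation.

The exclusion is not justified, because this is the pattern his clone would be expected to give. He assumed that equally methylated promoters are equally well silenced. However, when DNMT1 is both scarce and truncated, an EED, EZH2 or class I HDAC inhibitor can by itself produce induction of about tenfold or higher. Such responses are much smaller in parental cells or after partial UHRF1 loss. Weakened recruitment of repressors by DNMT1 is the likely reason, though it is unproven and the evidence covers only one allele in one background.

He should restore the wells and repeat an EED226 dose series in both lines, with decitabine on a separate plate. Adding 1 µM tazemetostat as a separate 72-hour treatment will test the same complex with another compound. Each reading should be divided by its own line's vehicle control.

The deciding measurement is promoter bisulfite sequencing. Decitabine should reduce methylation, whereas EED inhibition should raise expression and leave methylation unchanged. Loss of promoter H3K27me3 by ChIP, with other methylated genes rising by qPCR, would support a real chromatin response.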